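A blot can show no EsxA protein at all in a Mycobacterium marinum mutant whose deleted genes have been restored, while the bacteria grow almost normally inside amoebae. Growth probably needs very little of the protein, so it cannot tell you that production has recovered.

Likewise, mice can perform normally on tasks that depend on a brain region where many neurons have lost a receptor, possibly because the remaining cells suffice. Recording from single neurons reveals the loss. In both cases, an outcome seems to reach its limit early and conceal large differences underneath.

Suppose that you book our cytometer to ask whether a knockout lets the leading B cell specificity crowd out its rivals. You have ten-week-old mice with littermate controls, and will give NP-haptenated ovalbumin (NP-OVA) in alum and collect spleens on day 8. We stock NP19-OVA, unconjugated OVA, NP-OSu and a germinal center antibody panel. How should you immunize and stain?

Ask first whether your outcome will have room to rise. A measure already at its maximum reports different animals as alike. Here NP dominance corresponds to bacterial growth or task performance, and the balance of competition is what lies hidden. At about 17 or more NP per OVA, avidity favors NP binders so heavily that OVA binders barely appear even in controls. A gene that restrains dominance could therefore look irrelevant.

Unlike the missing receptors, this difference is unlikely to yield to a finer measurement, because the immunogen has already settled the contest. We advise making lighter conjugates. React NP-OSu with OVA at roughly 1:1, 5:1 and 10:1, aiming for about 3 and 9 NP per OVA. Pilot each batch in wild-type mice at 100 µg, and choose one favoring OVA and one favoring NP, with both populations measurable. Stain with NP-PE and OVA tetramers, in parallel tubes if both carry PE. Compare the dominant-to-subdominant ratio between genotypes, looking for a rise with both conjugates.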